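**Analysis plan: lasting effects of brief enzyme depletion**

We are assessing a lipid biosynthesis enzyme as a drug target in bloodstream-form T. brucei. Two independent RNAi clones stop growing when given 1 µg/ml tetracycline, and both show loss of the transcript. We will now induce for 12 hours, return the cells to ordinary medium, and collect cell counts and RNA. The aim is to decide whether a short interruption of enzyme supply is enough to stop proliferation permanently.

A hasty analysis would score any flat curve after washing as permanent damage, overrating the target if leftover inducer had simply kept RNAi running. We will therefore assess permanence only in cultures induced with the minimum fully arresting dose of doxycycline.

**Dose selection.** Our starting estimate is 300 pg/ml. Each clone will receive 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml in medium with tetracycline-free serum. Its working dose will be the lowest that matches routine induction in all replicates.

**Rationale.** Doxycycline is potent, but near this concentration it can be removed well enough to allow recovery. Tetracycline requires around 2 ng/ml and may vary more between experiments. This guidance rests on a single VSG line, and washout failure at high doses is plausible but unproven, so we will monitor the transcript directly.

**Interpretation.** We will follow growth and mRNA for at least 72 hours after washing. Neither an initial lag nor arrest with continuing knockdown will establish permanence. Regrowth will count as recovery only if 1 µg/ml tetracycline arrests it again, and dilution cloning against washed, uninduced cells will estimate the fraction recovering.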